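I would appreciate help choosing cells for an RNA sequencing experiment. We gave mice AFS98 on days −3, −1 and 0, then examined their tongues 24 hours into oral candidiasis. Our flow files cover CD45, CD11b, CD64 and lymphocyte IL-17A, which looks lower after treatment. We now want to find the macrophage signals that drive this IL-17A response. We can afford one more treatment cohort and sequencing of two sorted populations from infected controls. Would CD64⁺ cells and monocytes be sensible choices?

Your first candidate should be Langerin⁺ dendritic cells. In acutely infected tongue, four days of blockade largely eliminates them, whereas Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells persist at about control numbers. The Langerin⁺ cells are CD64-high despite expressing the dendritic cell factor Zbtb46. A CD64 sort would therefore mix the populations and credit dendritic cell transcripts to macrophages.

Use the extra cohort to establish what you removed before paying for sequencing.

1. Include antibody and isotype groups, both infected and uninfected. Give 2 mg intraperitoneally on day −3 and 0.5 mg on days −1 and 0, and harvest at 24 hours.
2. Trim off the muscle and mince the remaining tissue. Digest for 45 minutes at 37°C with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I, since routine digestion can leave intraepithelial cells behind. Strain and stain without a density gradient.
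3. Resolve live CD45⁺CD11c⁺MHCII⁺ cells into four subsets using Langerin and CD11b. Keep the CD11b-low Langerin⁻ subset separate, because its lineage is unsettled.
4. Identify Ly6C⁺CCR2⁺ monocytes, which enter the CD11b-high Langerin⁻ gate and could hide a decline in residents.
5. Compare bead-based counts between the infected groups, since infection itself lowers Langerin⁺ numbers and raises Langerin⁻ numbers. Use the uninfected pair to assess resident depletion, and confirm Langerin⁺ loss in stained epithelial sheets.
6. If the pattern holds, sort the dendritic cells from the same parent gate, using EpCAM in place of Langerin. Take CD11b-high EpCAM⁻ cells, excluding monocytes, as your comparison.

Look first at IL-1β, IL-6 and IL-23, which Langerin⁺ cells supply. Their loss is the leading explanation for reduced IL-17A, although blockade could also change how surviving cells behave. The depletion evidence is narrow, leaves room for partial losses, and does not cover macrophages outside this gate.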